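A residue that accepts a modification may also help its protein fold or bind. Replacing it can remove both functions, and the combined effect is easily charged to the modification.

Consider a bacterial kinase that controls polysaccharide production. Changing its tail tyrosines to phenylalanine lowers output, suggesting that phosphorylation is required. Yet inactivating the kinase, with the tail intact, raises output. The substitution probably breaks a contact between subunits, just as phosphorylation does.

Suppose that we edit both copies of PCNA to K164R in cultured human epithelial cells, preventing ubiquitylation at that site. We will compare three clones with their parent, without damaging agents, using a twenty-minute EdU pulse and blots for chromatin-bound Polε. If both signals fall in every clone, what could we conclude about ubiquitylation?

The lysine corresponds to the tail tyrosines, and the ubiquitin ligase RAD18 to the kinase activity. Only the acceptor has been changed, so any harm to PCNA itself would exaggerate the need for ubiquitin in all three clones.

The kinase cannot tell us whether such harm occurs, but fission yeast gives grounds for suspicion. There, K164R probably makes a partly defective PCNA. Deleting Rad18 does not reproduce its slow bulk replication, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce its Polε loss. Results differ among laboratories, and human cells need their own test.

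For now, conclude that the allele impairs replication. Knock out RAD18 in both parent and mutant, checking for residual PCNA ubiquitylation in denaturing extracts. Attribute to ubiquitylation only those defects common to both single mutants and no worse in the double. Even if the knockout incorporates EdU normally, examine it for delayed late regions, less loaded PCNA and extra single-stranded gaps.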